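Hyaluronic acid gels under mouse skin degrade at a nearly normal rate after antibodies remove almost all blood neutrophils, yet barely degrade when the phagocyte oxidative burst is disabled. Depletion removes most implant neutrophils too, but leaves about a sixth of normal numbers at day 10. Unchanged degradation therefore cannot show that neutrophils are dispensable or that other cells do the work.

Normal breakdown requires the phagocyte oxidase. Possibly the few remaining neutrophils supply enough oxidant, but macrophages carry the same enzyme and could be responsible instead.

Pair depletion with the steps below, although the approaches have not been compared side by side.

1. Disable the oxidase. Follow 30 μl fluorescent gels for two months in gp91phox-deficient males aged 6–8 weeks, normalizing signal to day 3. Match controls for sex, age and background. Stalled degradation shows oxidase dependence without identifying the cell.

2. Ablate cells and watch them return. After lethal irradiation (1000 cGy) and transplantation of syngeneic, lineage-depleted marrow, sample implants on days 5, 16, 21 and 26, and nonirradiated controls on days 5 and 16. Degradation begins after about three weeks, as neutrophils arrive. Irradiation also greatly reduces implant macrophages, so the delay does not identify the cell either.

3. Whenever depletion leaves degradation unchanged, count neutrophils in and around implants from depleted and isotype-treated mice, on day 1 and near the control half-life. Include intracellular Ly6G staining, because depletion hides this surface marker. If neutrophils remain, report their role as unresolved and test loss of function. If only controls have them, confirm absence throughout degradation with an independent marker before looking elsewhere. Counts show only whether the depletion is interpretable.

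If you must choose a cell to target, delete gp91phox separately in neutrophils and in monocytes and macrophages. Slowing implicates that lineage, but no change clears neither, since either might suffice. Intraperitoneal clodronate cannot settle this, because it barely affects implant macrophages.

This pattern is established for one subcutaneous hyaluronic acid cryogel and one antibody regimen in young mice, so run the counts elsewhere too. In vitro, hyaluronidase alone degrades the gel.

Depletion alone suffices for asking whether that regimen changes implant lifetime. Call neutrophils dispensable when a material hydrolyzes without cells and degrades equally fast in irradiated and healthy hosts, or when they are verifiably absent throughout normal degradation. Otherwise, test loss of function before crediting other cells.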